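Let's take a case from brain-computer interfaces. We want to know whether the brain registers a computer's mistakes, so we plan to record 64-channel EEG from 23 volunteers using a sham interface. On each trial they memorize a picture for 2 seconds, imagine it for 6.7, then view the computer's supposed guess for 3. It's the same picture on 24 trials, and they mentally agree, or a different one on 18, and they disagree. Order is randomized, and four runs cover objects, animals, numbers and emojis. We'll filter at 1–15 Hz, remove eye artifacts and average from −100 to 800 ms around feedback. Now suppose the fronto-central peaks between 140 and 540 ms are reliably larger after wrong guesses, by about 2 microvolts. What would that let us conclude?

Both kinds of feedback show a picture, so the response to simply seeing one should largely subtract out. The difficulty is that the pictures have different histories. Every correct guess repeats an image studied for 2 seconds and held in mind for another 6.7, whereas every wrong guess presents a different one. Error and picture change coincide on every trial.

Could the repetition effect have faded by then? The briefest sensory trace lasts under a second, but priming and recognition last for minutes or longer, and imagery keeps the representation active. A picture that mismatches one in memory typically produces a larger fronto-central negativity at roughly 200 to 400 ms, often followed by a larger positivity. These differences are roughly one to several microvolts and need no computer making a mistake. They match your 2 microvolts in size, overlap your window, and pass through a 1–15 Hz filter. They could account for the entire result, and using four categories just repeats the confound four times.

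The unequal trial counts worry me less. Wrong guesses make up 43% of trials against 57%, which is a weak rarity contrast. Their averages will also be about 15% noisier, which might inflate measured peaks by a few tenths of a microvolt, but is unlikely to supply two.

You could conclude that the EEG distinguishes feedback that matches the memorized picture from feedback that doesn't. That might be useful for an interface, but it wouldn't establish that the brain registers the computer's mistake as such. Add a block with identical pictures, timing and proportions in which volunteers judge same or different, knowing that the second picture is random and is nobody's guess. I would expect much of the difference to persist. An additional difference when the picture is presented as the computer's guess would be your evidence for error processing.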